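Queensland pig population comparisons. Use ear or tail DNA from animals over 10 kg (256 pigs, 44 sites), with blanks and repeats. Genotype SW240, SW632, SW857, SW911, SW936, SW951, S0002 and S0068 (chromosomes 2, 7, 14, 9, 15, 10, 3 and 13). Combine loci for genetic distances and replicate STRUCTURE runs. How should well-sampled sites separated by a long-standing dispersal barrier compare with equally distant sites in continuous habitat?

I start with the alleles in the landscape. In continuous habitat, dispersing pigs carry them between sites and offset drift, whereas a long-standing barrier lets frequencies diverge. People could move pigs across it, but erasing the contrast would take repeated successful breeding or a large recent release, and nothing here points to that.

Next the alleles pass into my sample. Catching littermates could make one family look like a distinct population, but excluding animals of 10 kg or less removes the youngest litters, and good sampling dilutes the remaining relatives. Ear and tail carry the same inherited genotype, while blanks and repeats check for alleles gained or sporadically lost during extraction and PCR. I see no reason for any remaining losses to follow the barrier.

Then the eight loci are combined. If they were inherited together, I would count the same information twice and overstate the structure. However, they lie on eight different chromosomes, so there is no physical linkage. Associations produced by pooling distinct populations are the very signal that STRUCTURE uses, and those from residual kinship should be too weak to reverse the comparison. Combining the loci is sound.

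I therefore expect sites across the barrier to show greater genetic distances and higher pairwise FST than equally distant sites in continuous habitat. They should tend to fall into different clusters consistently across STRUCTURE runs, with few mixed or cross-assigned animals. Connected sites should share more ancestry and show only the gradual differentiation expected from distance.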